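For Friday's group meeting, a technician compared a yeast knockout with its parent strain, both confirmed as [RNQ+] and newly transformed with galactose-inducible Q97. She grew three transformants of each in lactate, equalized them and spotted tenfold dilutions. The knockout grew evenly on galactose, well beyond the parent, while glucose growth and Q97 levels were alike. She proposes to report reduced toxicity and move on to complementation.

Report the reduced toxicity and go ahead with complementation. A night in liquid galactose matters when a protective gene is induced alongside polyQ and has too little time to work, leaving only sparse colonies on a direct plate. Her modifier is a deletion, which was in effect long before Q97 appeared. Plating from lactate is therefore appropriate, and the matching glucose spots confirm comparable loading. She should restore the gene and use the same assay to see whether sensitivity returns.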